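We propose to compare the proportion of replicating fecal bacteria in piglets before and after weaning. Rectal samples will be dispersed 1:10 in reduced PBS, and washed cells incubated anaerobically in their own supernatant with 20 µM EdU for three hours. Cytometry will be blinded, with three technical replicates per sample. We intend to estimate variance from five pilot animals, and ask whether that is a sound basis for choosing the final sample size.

My concern is that the pilot relies on cells working in a diluted medium of unknown adequacy. When nourishment is limiting, activity can sit near zero in every replicate, and the agreement looks like precision. Fruit fly larvae reliably fail to avoid Erwinia-laced yeast on plain agar, though they leave it on nutrient agar, probably because the bacteria need fresh nutrients to make a repellent. Repetition would never reveal the omission.

Your supernatant may similarly hold both ages at background. You would then base the sample size on instrument noise, and might conclude that weaning changes nothing.

I cannot be sure of this in pigs. In healthy mice, however, diluted fecal supernatant produces essentially no labeling, probably because it cannot support replication, whereas equal parts supernatant and reduced BHI broth perform much like pure broth. Please first test 0, 25, 50, 75 and 100% broth at both ages, with clicked no-EdU controls. Choose the least broth that labels about as well as pure broth at both, and estimate variance between animals in that medium. The aim should then be reworded as a comparison of replication potential.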